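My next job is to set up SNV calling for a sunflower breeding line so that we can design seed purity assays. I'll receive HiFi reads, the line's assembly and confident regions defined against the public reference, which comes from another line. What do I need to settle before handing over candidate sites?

I'll use minimap2 first. Winnowmap2 equals it in diploid humans but has lower small-variant F1 across the plants examined, judged against minimap2-built truth.

In plants unlike their reference, reads from unshared sequence can create false SNVs even within confident regions, so sunflower deserves a check. I'll simulate reads from our assembly and set aside a copy of those with over half their bases from one-to-one regions. After mapping each set genome-wide and calling, I'll score one chromosome. If the restricted set restores precision, I'll put the excess false sites down to mismapping.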